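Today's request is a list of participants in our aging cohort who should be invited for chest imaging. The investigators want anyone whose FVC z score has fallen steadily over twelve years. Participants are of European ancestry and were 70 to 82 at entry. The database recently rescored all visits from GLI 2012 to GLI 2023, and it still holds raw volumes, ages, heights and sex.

My list depends on how quickly the reference expects lungs to shrink. GLI 2023 used one weight per ancestry and sex, and its oldest data remain mostly European. That shifting mix may have flattened the curve. At average height, its FVC passes even the old European prediction around 78 in women and 91 in men, lowering percent predicted thereafter. Someone aging exactly along the 2012 curve would drift down in z score and could land on my list.

I will evaluate both equations at every visit and mark the crossovers. Then I will compare yearly decline in predicted volume P, using 100 × [P(age) − P(age + 1)] / P(age). I expect the new decline to be roughly a third smaller for women and a quarter smaller for men.

Most importantly, I will build the list again under GLI 2012 Other, which preserves the earlier trajectory. The clinicians will get both lists, with raw volumes and disagreements marked. Reference data are sparse at these ages, so I cannot declare the extra flags false.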